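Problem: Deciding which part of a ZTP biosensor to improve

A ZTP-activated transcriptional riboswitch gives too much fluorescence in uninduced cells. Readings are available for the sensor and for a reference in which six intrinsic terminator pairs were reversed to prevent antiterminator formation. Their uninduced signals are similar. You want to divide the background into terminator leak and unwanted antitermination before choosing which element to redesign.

A terminator can lose efficiency when its pairs are reversed, even though pairing, GC content and the U-tract are preserved. Four reversals beside the loop may suffice. Your reference could therefore exaggerate native leak and send you after the wrong element.

Validate the reference before subtracting it.

1. From each end of the segment shared with the antiterminator, reverse one additional pair per construct.

2. Copy each variant, the existing reference and the wild type into reporters lacking the aptamer and upstream antiterminator strand.

3. Calculate their readthrough as (F − B)/(C − B), using their fluorescence F, cellular background B and a matched terminator-free reporter C.

4. Choose the smallest variant with wild-type readthrough whose full sensor stays low with and without induction. Check that both directions agree. Two or three reversals may work, but that guidance is thinly supported, so follow your measurements.

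This variant estimates terminator leak. Uninduced sensor signal above it suggests antitermination, including any driven by the cells' own ZTP. If no variant qualifies, alter the upstream strand where the aptamer permits.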